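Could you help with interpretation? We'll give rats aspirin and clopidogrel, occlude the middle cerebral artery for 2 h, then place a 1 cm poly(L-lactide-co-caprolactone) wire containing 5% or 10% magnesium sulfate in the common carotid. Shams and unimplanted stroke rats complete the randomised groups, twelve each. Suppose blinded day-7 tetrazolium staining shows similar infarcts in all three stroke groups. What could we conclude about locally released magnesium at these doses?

You could conclude that magnesium delivered by this wire, at either loading, gave no detectable reduction in day-7 infarct size in rats receiving aspirin and clopidogrel. Report each difference from the unimplanted stroke group with its confidence interval, since twelve animals per group can reveal a large benefit but may miss a modest one.

Without a magnesium-free wire group, it is natural to wonder whether the implant added injury that concealed protection. For that to explain your result, the harm would have to cancel the benefit almost exactly at both loadings. Either doubling the magnesium would have to add nothing to an already substantial effect, or the harm would have to rise in step with it. That is possible, but there is little here to suggest it. Dual antiplatelet treatment limits clotting on the wire, the circle of Willis provides collateral supply if carotid flow falls, and this polyester degrades over months, releasing little in a week. The much simpler reading is that neither the wire nor its magnesium changed the infarct much. A blank wire would become important if you had a difference between implanted and unimplanted animals to explain.

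The conclusion applies to these doses, this release profile and treatment begun after two hours of ischaemia, so it does not rule out magnesium under other conditions. As tested, neither the 5% nor the 10% wire shows evidence of tissue protection.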